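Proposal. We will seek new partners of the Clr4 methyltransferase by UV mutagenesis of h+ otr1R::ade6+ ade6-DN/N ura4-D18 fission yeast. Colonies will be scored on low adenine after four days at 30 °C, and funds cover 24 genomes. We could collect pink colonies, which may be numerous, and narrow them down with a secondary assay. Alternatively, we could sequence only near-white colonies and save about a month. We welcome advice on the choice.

Review. The shortcut is attractive only if a more dramatic phenotype means a more thorough loss of function. That reasoning fails wherever removing the pathway's central component gives a moderate phenotype. Its essential partners should then look moderate too, and the spectacular isolates are likely to involve something else.

Mutants in essential Clr4 partners should resemble clr4∆. Near-whites, by contrast, can carry defects in Hsp90, Mas5 or RNA polymerase II transcription, whose added effect on colour has no established explanation. Others simply cannot make pigment. You could spend all 24 genomes on these and wrongly decide that no partners remain to be found.

I favour the first option because of your endogenous allele. Although clr4∆ is faint pink to white with ade6-m210, it can be unmistakably pink with ade6-DN/N. The evidence comes largely from one group and others' findings are mixed, so begin by plating the parent and clr4∆ in your own background, under your stated conditions. Pick colonies of the deletion's shade and restreak them beside it. For the secondary assay, use tlh RT-qPCR, since this transcript rises strongly in clr4∆ but stays largely silent in the equally pink RNAi mutants. Sequence the colour-matched isolates that derepress tlh and lose H3K9me2 at both dg and tlh.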